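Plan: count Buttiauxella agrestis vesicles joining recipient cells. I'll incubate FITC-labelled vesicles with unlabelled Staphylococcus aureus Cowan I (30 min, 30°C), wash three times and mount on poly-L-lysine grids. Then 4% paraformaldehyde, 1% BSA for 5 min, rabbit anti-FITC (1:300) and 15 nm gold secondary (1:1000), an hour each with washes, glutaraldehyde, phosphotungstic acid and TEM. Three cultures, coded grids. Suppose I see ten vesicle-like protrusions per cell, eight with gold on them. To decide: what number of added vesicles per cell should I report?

Cowan I is the classic protein A-rich strain of S. aureus. Protein A binds the Fc region of rabbit IgG strongly, so the anti-FITC antibody will coat these cells whether or not FITC is present, and the gold secondary will follow it. Paraformaldehyde cannot be relied on to destroy that binding, and five minutes of BSA will not block it.

This affects the count directly. S. aureus sheds its own vesicles, which can carry protein A, and any surface bump could acquire gold. Eight labelled protrusions out of ten could therefore occur with no added vesicles at all. Three cultures and coded grids would reproduce the same error.

I should report no number of added vesicles from this experiment, neither eight nor ten. I will repeat it with a protein A-deficient strain, ideally also lacking Sbi, or keep Cowan I and use Fc-free detection fragments after blocking with an IgG that the secondary does not recognise. Cells without vesicles and cells with unlabelled vesicles must show little gold before I count labelled protrusions above that background.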